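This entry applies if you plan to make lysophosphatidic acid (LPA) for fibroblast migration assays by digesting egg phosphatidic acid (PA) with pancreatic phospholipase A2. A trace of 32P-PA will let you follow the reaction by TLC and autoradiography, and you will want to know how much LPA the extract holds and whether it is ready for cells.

A 32P label reveals only molecules that still carry the phosphate. Bee venom enzyme acting on fluorescent, ether-linked PA can give a product that runs as monoglyceride, which has none. Whether pancreatic enzyme and egg PA do so is unknown, so begin with a pilot.

1. Incubate unlabelled PA with and without enzyme under your planned conditions, to distinguish digestion products from substrate problems.
2. Spot both extracts beside the least monoglyceride that would matter to the cells. This standard must show for an empty lane to count.
3. Develop in hexane/diethyl ether/acetic acid, about 60:40:1, because phospholipid solvents crowd neutral lipids at the front. Stain with primuline, and repeat with more ether if the standard hugs the origin.
4. Quantify LPA from its own counts and the PA's decay-corrected specific activity, since PA lost need not all be LPA.
5. If both extracts show monoglyceride, examine your substrate and handling. If only the digest does, purify the LPA and measure it again. If neither does, take it to the cells.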